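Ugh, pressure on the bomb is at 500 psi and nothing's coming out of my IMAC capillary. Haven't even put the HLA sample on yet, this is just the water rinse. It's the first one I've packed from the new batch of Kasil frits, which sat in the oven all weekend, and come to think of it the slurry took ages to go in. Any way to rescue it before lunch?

It's almost certainly the frit. A weekend in the oven can leave Kasil too dense, and the slow packing suggests it was restricted from the start. Repacking is probably your quickest route.

Vent the bomb first, and check that the inlet is submerged and isn't jammed against the vial bottom or crushed at the ferrule. Then, if the frit is long enough, cleave it back to about 1 to 2 mm and retry with water, wearing eye protection. Trimming often restores flow, and you want a few microlitres a minute at your usual pressure. Don't push harder, as you'd still have a column that crawls during loading.

Meanwhile, try an empty capillary from the same batch at about 100 psi. If that barely drips even after trimming, abandon the batch. If it flows freely, suspect this one frit or resin fines, and repack after letting the slurry settle and discarding the cloudy supernatant.

Use an older frit if you have one. Otherwise, mix three parts Kasil with one part formamide, dab the capillary onto a glass fibre filter wetted with it, and cure briefly with gentle heat. These short frits are ready much sooner than conventional ones, which need a few hours at about 100 °C. Flow-test before packing, and keep the HLA sample frozen until the column rinses properly.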